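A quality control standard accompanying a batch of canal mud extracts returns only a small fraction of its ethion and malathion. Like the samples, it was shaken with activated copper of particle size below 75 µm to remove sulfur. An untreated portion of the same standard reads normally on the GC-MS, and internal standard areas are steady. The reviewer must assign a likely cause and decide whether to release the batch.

1. Check the particle size. Expecting severe degradation is a mistake with acid-activated, thoroughly rinsed granules of 0.4–2 mm, which largely spare these pesticides in solvent. This copper is fine powder, exactly what EPA Method 3660B cautions against.
2. Record degradation by copper as the probable cause, since the normal untreated portion clears both the stock and the instrument.
3. Withhold both pesticide results, because they may be biased low.
4. Repeat from reserve extract using tetrabutylammonium sulfite, including a matrix spike because that cleanup can also lose analytes.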